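When you follow mitochondrial potential with quench-mode rhodamine 123, oligomycin can produce a false hyperpolarization. In INS-1E insulinoma cells at high glucose, it lowers whole-cell fluorescence while nuclear fluorescence, which tracks cytosolic dye, stays flat. Reading the whole-cell trace as usual would have you report an overall hyperpolarization that never happened.

That reading assumes quenching holds mitochondrial fluorescence constant, so any fall means dye has left the cytosol. Here the fall comes from the mitochondria themselves dimming. Oligomycin may alter their structure and strengthen quenching, or some mitochondria may depolarize and lose dye to others, where it is quenched. A flat nuclear trace therefore does not prove that every mitochondrion keeps its potential.

Expect the dimming in both INS-1E and INS-1 832/13 cells at high glucose with typical loading (10 µg/mL for 30 minutes). It is not established in primary beta-cells, islets or other cells, but measure nuclei there too if your images resolve them, since that costs little. Otherwise, run the comparison below at higher resolution before trusting a whole-cell oligomycin response.

In INS-1E cells, whole-cell traces still give the right direction for glucose and FCCP, though response size also depends on mitochondrial content, starting potential and quenching. Calibrated, nonquenching TMRM needs no nuclear region. It shows no further hyperpolarization with oligomycin in INS-1 832/13 cells at high glucose.

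For rhodamine 123, resolve nuclei and mitochondria, for example with a 60×, NA 1.4 widefield objective at 0.18 µm per pixel. Record baseline, glucose, 2 µg/mL oligomycin and finally 1 µM FCCP, with vehicle replacing oligomycin in a second well. Track mitochondrial fluorescence separately to reveal dimming. Spatial high-pass filtering is one way to do this.

Make a maximum projection of the mitochondrial images over time, and draw nuclear regions that mitochondria never enter. Measure these in unfiltered, background-subtracted images, which removes the false drop in INS-1E cells. Confirm that the nuclear signal falls with glucose and rises with FCCP, and switch to calibrated TMRM if it does not.

Then compare the traces. If nuclear and whole-cell signals both fall more with oligomycin than with vehicle, hyperpolarization is supported, though its size needs calibration. A whole-cell fall with a flat nucleus is not evidence of hyperpolarization. Read the oligomycin response from the verified mitochondria-free nuclear region.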